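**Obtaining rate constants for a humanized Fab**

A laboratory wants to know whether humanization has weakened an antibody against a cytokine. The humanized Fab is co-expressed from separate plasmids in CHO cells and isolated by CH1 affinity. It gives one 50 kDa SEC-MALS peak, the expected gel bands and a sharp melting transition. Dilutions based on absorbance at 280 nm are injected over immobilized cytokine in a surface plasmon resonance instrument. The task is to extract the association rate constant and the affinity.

These curves arise as active Fab binds the surface at an observed rate kobs = kon × C + koff. The fit takes C from the analyst, who usually assumes that all the absorbing protein is Fab.

That assumption can fail. Some humanized Fd (VH-CH1) chains bypass BiP retention and are secreted as stable, disulfide-linked homodimers alongside Fab. They resemble it in CH1 capture, light scattering, gels and melting, but should not be expected to bind antigen. Depending on sequence, contamination may be negligible or a large share of the protein. An inflated C still fits well, while making kon too low and KD too high. Composition must therefore be settled first.

1. Identify the species by non-reduced intact LC-MS. Predict Fd–light, Fd–Fd and light–light masses from the sequences, with modifications included and 2 Da removed for each disulfide.

2. If Fd–Fd is found, separate the reduced chains and determine their calibrated molar ratio, R = Fd/light. Expressing Fd alone and purifying it identically can provide a dimer standard, which should also be injected to confirm that it does not bind.

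3. For a sample containing only Fab and Fd dimer, calculate the dimer fraction, f = (R−1)/(R+1).

4. Refit using C = (1−f) × total molar concentration, allowing for any difference in extinction coefficients. If R were 2, one third of the molecules would be dimer. The corrected kon would be 1.5 times the apparent value, koff would be unchanged, and KD = koff/kon would fall by one third.

5. For a definitive value, prepare a new batch with excess light-chain plasmid, verify its intact mass, and repeat the kinetics.

Without this information, an apparent loss of affinity could simply reflect a shortage of Fab in the sample.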